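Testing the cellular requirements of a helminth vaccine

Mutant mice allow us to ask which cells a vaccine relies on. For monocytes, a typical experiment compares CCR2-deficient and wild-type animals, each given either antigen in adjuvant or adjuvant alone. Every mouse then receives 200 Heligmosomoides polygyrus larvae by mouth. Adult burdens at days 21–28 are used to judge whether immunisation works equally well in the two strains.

Design this experiment so that it can be interpreted with only three groups. Unimmunised mutants may die with intestinal haemorrhage on days 7–9, as larvae leave the gut wall, even though immunised mutants live and eliminate the parasite. An analysis resting on the strain-by-treatment interaction then fails.

Because this mortality is sparsely documented, begin by challenging a few unimmunised mutants from your own colony. Fix humane endpoints in advance, and watch for weight loss, pallor, hunching and bloody faeces from day 6 to day 10. Where losses occur, schedule that arm and matched comparators for necropsy on days 5–6. Early samples reveal larval establishment and cell recruitment, but cannot measure expulsion.

The primary late result is the difference in burden between the two immunised groups, with its confidence interval. Wild-type adjuvant controls demonstrate a successful challenge. State when they also supply the denominator in protection = 1 − (immunised mean / control mean).

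Always publish survival next to burdens. A vanished group is recorded as unavailable, and a handful of survivors may be unrepresentative.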